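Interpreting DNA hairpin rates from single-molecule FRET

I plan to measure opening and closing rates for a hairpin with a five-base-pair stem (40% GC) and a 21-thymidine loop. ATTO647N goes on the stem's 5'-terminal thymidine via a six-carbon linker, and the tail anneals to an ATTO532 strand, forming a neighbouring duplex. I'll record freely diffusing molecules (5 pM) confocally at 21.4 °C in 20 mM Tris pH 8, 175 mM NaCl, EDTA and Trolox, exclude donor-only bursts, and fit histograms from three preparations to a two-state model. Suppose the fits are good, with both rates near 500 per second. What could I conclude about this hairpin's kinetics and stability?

Let's imagine that all three preparations agree, the fits look excellent, and our numbers still turn out wrong for this hairpin. Where could that happen? We might suspect the time window, but two rates of 500 per second give a relaxation time of 1 ms, comparable to a typical burst. That is where transitions shape the histogram informatively. Acceptor blinking could mimic opening, but with Trolox it is unlikely to supply hundreds of events per second.

So we look for something that is identical in every preparation and preserves two-state behaviour. We have put ATTO647N, a hydrophobic, positively charged dye, right at the end of a five-base-pair stem. A six-carbon linker lets it fold back and stack on the terminal pair, an interaction that favours the closed state. The neighbouring duplex can act similarly: if it directly abuts the stem, the two helices can stack coaxially. These contacts may compete, but either would hold the hairpin shut while leaving a perfectly good two-state histogram.

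How much would matter? RT is about 0.59 kcal/mol, so just 0.4 kcal/mol doubles the equilibrium constant. Terminal stacking is plausibly worth roughly 0.5–1.5 kcal/mol, or about two- to thirteenfold. Our short stem barely pays for closing its long loop, so that could turn a mostly open hairpin into a half-closed one. With this dye in this position, an appreciable shift is likely.

We can conclude that the labelled, duplex-linked construct has dwell times near 2 ms, is about half closed, and has a folding free energy near zero under these conditions. We can't assign those values to the bare hairpin, which probably opens faster and is less stable, perhaps severalfold, with closing less affected. To measure the shift, we would move or replace the acceptor, separately add a short spacer at the junction, and compare melting of labelled and unlabelled hairpins.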